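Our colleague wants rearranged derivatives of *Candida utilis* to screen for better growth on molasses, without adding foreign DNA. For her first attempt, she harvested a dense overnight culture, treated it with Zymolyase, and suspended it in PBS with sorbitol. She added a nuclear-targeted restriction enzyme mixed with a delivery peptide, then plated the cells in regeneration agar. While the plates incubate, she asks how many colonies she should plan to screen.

The screen's size depends on how many surviving cells received enzyme, so revise delivery before choosing a number.

Digesting the wall is understandable but makes every candidate survive osmotic stress and regeneration. Using Xfect, even 465 kDa β-galactosidase reaches walled cells about as well as spheroplasts. Meanwhile, she left the influential choices, buffer above all and growth phase, at poor settings. Young cells in MES can give two- to threefold more reporter activity than the ordinary PBS preparation, though rearrangements need not rise proportionally.

She should regrow the culture in YPD, collect it below OD600 1, and omit Zymolyase. Washed cells go into 10 mM MES, pH 6.0, with no added salt, at roughly 4 × 10⁷ per mL. She should titrate enzyme around 50 µg, allowing 30 minutes at room temperature for complexing with Xfect and an hour with cells. A PBS wash and 30 minutes in YPD at 30°C precede plating.

Entry doesn't guarantee nuclear activity. She should confirm rearrangements at recognition sites in a pilot batch, against enzyme without peptide, and size the screen from their frequency.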